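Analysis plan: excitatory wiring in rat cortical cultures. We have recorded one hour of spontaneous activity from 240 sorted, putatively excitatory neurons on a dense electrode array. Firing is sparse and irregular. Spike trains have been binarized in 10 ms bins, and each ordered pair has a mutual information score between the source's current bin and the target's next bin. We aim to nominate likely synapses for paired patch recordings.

Mutual information also rewards spikes that predict silence, so anticorrelated, mostly unconnected pairs can crowd the top scores. We will split that tail by the sign of n11·n00 − n10·n01, counting source and next-bin target states, and keep only positive pairs. Where negatives abound, this can multiply the yield at fixed precision severalfold.

Real synapses can look negative at the wrong lag. If timing is precise and delays vary, we will first scan lags in 1 ms bins and take each sign at the cross-correlation peak, checking this untested combination in simulations.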